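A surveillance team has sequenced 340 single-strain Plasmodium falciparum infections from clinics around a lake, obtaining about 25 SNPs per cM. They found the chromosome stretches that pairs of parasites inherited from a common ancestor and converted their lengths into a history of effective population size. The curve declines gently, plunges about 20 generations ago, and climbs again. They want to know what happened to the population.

A quick reading would date a bottleneck that may never have occurred. Two genomes with an ancestor g generations back are separated by 2g meioses, each adding one crossover per 100 cM on average. Shared segments therefore average 50/g cM, which seems to implicate miscalls near 2.5 cM.

But IBDNe fits all lengths together, so a distortion can appear far from its source. Segments younger than 1.5 generations, shared by immediate relatives, can cause part of this dip even when called correctly. At g = 1 they average roughly 50 cM, so a 4 cM cutoff keeps them while degrading older estimates.

It follows that you should keep hmmIBD at 2 cM and investigate relatives. Divide each pair's total shared length by the map length, then rerun after pruning at several thresholds reaching 0.25 to 0.5. This proxy is unvalidated and overpruning can inflate recent estimates. Results differ between labs, so calibrate it on a simulated smooth history with known genealogies. Report the decline, describing the dip as a possible artifact.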